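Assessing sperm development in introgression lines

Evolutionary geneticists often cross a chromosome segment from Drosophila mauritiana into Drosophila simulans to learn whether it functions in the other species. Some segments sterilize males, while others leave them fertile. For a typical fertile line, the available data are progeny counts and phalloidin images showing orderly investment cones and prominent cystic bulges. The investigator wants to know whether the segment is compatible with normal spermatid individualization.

Such a line remains unresolved until its cysts are examined by transmission electron microscopy. Progeny show only that some cysts succeed, and orderly cones can pass along spermatids without individualizing them. Failure in roughly half the cysts can escape both tests. The evidence is limited and comes from mutants, so its frequency in introgression lines must be checked by sectioning.

Cross-section testes from several males aged two to four days, with the recipient strain as a control. Because immature spermatids normally share cytoplasm, score only central cysts with differentiated mitochondrial derivatives, the major one being electron-dense. Darkening precedes individualization, so use the controls to estimate how many unfinished cysts qualify.

First record enclosure, meaning one membrane around each axoneme and its derivatives. Then record cytoplasm removal, which can fail even in enclosed spermatids. Accept the line as normal only if both per-male defect fractions match controls within a margin set in advance. Finding no failures in n independent cysts gives a 95% upper bound of about 3/n, although clustering within males makes this optimistic.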